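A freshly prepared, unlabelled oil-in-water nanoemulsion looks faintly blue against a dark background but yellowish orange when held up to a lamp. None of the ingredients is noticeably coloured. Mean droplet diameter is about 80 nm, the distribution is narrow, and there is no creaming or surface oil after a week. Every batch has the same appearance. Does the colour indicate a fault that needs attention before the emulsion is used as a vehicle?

No, that is how a good nanoemulsion of this size should look. Droplets much smaller than the wavelength of light scatter blue more strongly than red. Against a dark background you see the scattered blue light, while against a lamp you see the transmitted light, which has lost some blue and looks yellow or orange. This is usually called the Tyndall effect, and much the same physics gives us blue skies and orange sunsets.

With a mean diameter of 80 nm, a narrow distribution, no separation and consistent batches, there is nothing to correct. Go ahead and use it as a vehicle, with whatever checks the application normally needs, such as pH, osmolality, sterility and endotoxin for injection.

The appearance makes a handy check before each use. Photograph a fresh batch against black card, and compare later samples in the same type of vial, at the same concentration and under the same lighting. Scattering rises steeply with droplet size, so a shift towards milky white often reveals growth before any creaming appears. If you see that, repeat the size measurement. It is also worth sizing once after adding a drug or diluting into your dosing medium, since either can affect stability.

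The scattering matters mainly if you use an optical assay, because it registers as absorbance, especially in the blue and UV. Use empty emulsion at the same dilution as your blank, or dissolve the droplets in a suitable solvent before measuring drug content.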